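When a treatment inhibits a whole kinase family, a common test is to express one active isoform and see which effects disappear. Rescued outputs show that the construct works, so an unrescued output gets assigned to another pathway. That inference is unsafe, because isoforms can divide the work, and the unrescued output can depend on a family member you did not supply.

In cultured pancreatic cancer stem-like cells, active JNK1 blocks dexamethasone's effect on stemness markers but does not prevent survivin from falling. The construct supplies the wrong isoform for that output: survivin depends mainly on JNK2, whereas Sox2 and E-cadherin depend mainly on JNK1.

After a partial rescue, knock down each isoform separately alongside a nontargeting siRNA. Immunoblot the rescued outputs, the unrescued output and the isoforms themselves. This shows which isoform each output mainly needs, which a single rescue cannot tell you.

Also knock down the shared upstream regulators, with and without treatment, and inhibit the whole family without treatment. For dexamethasone, use two siRNAs each against the glucocorticoid receptor and the phosphatase MKP-1. Add 1 μM dexamethasone 24 hours after transfection and treat for 6 days, repeating the transfection 4 days after the first. Separately, give 20 μM SP600125 or 7.5 μM AS602801 for 6 days, testing both because kinase inhibitors can have off-target effects. In these pancreatic cells, either knockdown weakens the fall in survivin, and either JNK inhibitor alone lowers survivin.

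Dependence on an isoform does not prove that the treatment acts through it. MKP-1 also dephosphorylates ERK and p38, so JNK2 could maintain basal survivin while dexamethasone lowers it through one of those kinases.

If your unrescued output follows a second isoform, the first thing to try is a rescue with that isoform in active form during treatment. If it follows neither isoform, try a double knockdown.

This split is established for JNK1 and JNK2 in cultured pancreatic cancer stem-like cells, with the dexamethasone rescue in PANC-1 CSLC. In other cell types, tumors in animals and other kinase families, treat division of labor as a possible explanation that needs testing. The original rescue remains valid for the outputs it restores.

By default, keep an unrescued output under consideration as a target of the same kinase family, and test each isoform and the shared upstream regulator before assigning it to another pathway.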